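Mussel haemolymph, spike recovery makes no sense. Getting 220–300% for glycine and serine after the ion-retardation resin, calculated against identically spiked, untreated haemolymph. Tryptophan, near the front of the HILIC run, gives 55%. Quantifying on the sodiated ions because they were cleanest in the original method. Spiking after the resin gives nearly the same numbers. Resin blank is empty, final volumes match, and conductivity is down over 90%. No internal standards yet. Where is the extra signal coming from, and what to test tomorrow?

The extra signal most likely comes from relieved ion suppression. Glycine and serine probably elute with the salt, so your untreated reference reads low. Tryptophan elutes ahead of it, where desalting mainly reduces sodium adduct formation, giving an apparent loss. Since spiking before and after the resin agrees, true recovery is probably good.

Tomorrow I would do the following:

1. Record protonated, sodiated and disodium ions, checking old full scans too. A shift towards protonated tryptophan would support the adduct explanation. Glycine and serine could also gain by shifting from disodium to monosodium ions.
2. Prepare triplicates spiked before the resin, after it and into clean solvent, with matching final acetonitrile content. Include unspiked haemolymph and subtract it, because endogenous glycine is high. Before divided by after gives recovery, while after divided by solvent gives the matrix effect.
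3. Run treated and untreated samples diluted a further 5 and 20 times. Their dilution-corrected protonated responses should converge as suppression fades.
4. Add sodium chloride back to a treated aliquot at its original level, roughly 0.5 M in neat haemolymph. If the original responses return, salt is the cause.

Then move quantification to protonated ions and order labelled glycine, serine and tryptophan to add before the resin. Until they arrive, use standard addition on the treated samples.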